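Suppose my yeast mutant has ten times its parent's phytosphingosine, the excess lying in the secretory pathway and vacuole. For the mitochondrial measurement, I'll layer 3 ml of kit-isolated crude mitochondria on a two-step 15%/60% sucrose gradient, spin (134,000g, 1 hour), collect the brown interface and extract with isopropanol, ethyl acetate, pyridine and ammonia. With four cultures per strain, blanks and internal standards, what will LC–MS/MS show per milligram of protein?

I first need to ask what will be in that brown band. Crude yeast mitochondria carry ER, vacuolar, Golgi and plasma membranes. Sucrose at 15% has a density of about 1.06 g/ml, and at 60% about 1.29. Mitochondria, near 1.18, lie between these, but so do nearly all the contaminating membranes. They will collect at the same interface, so this gradient concentrates them together. The colour only tells me that mitochondria are present.

Would the carryover matter? If contaminants supply a fifth of the phytosphingosine in the parent's band, and their content rises tenfold, I would measure 0.8 + 2, or 2.8 times the parent, with no mitochondrial change at all. Even a tenth would give 1.9 times. Such shares are plausible, since sphingoid bases are made in the ER, which is tethered to mitochondria. Blanks and internal standards cannot reveal which membrane the lipid came from.

I also wonder about free phytosphingosine moving between membranes after lysis. That could add to the signal, though it is probably secondary to carryover.

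So I expect LC–MS/MS to show reproducibly more phytosphingosine per milligram in the mutant, roughly severalfold, even if its mitochondria are normal. I couldn't call that mitochondrial accumulation. I would use a 15/23/32/60% gradient, collect the 32/60% interface, and blot both strains for Por1, Dpm1, Vph1 and a Golgi marker. If the excess falls with the contaminant markers as porin is enriched, it is carryover.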